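A microbiologist naturally assumes that ethanol dissolves the same share of dye from every stained bacterial film. Some treated films, however, hold back more, possibly because their cells are more densely attached. Reading the ethanol alone can then hide a real increase in staining.

A soil chemist likewise assumes that rinsing a mineral fraction removes only the salt used to separate it. Organic carbon leaves as well, probably because particles disperse and organic matter dissolves as salinity falls and pH rises. Each worker has trusted a solvent to divide a sample in a way that nobody has verified.

**Worked case.**

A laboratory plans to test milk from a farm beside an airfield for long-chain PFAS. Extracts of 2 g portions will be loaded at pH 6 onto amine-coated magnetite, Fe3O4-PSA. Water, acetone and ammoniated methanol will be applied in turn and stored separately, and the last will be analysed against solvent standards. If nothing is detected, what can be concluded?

The claim concerns the whole milk, but the measurement concerns one liquid out of three. As with the dye, an unexamined fraction may hold the answer. The soil is the closer match, since the target here leaves too early, and harsher final elution would not retrieve it.

A negative result therefore could not clear the farm. Although weak anion-exchange cartridges retain PFAS through an organic wash, this sorbent surrenders them to acetone in 30 seconds without base. Its retention appears to be partly hydrophobic. The ammoniated methanol probably contains only a residue of the original load.

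The stored acetone is the fraction to analyse. Because the distribution among successive fractions is inferred, first run spiked control milk and blanks through the sequence, adding labelled standards to each fraction after elution. Most of the spike should appear in the acetone. Then send the farm's acetone fractions to the PFAS laboratory in fluoropolymer-free packaging.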